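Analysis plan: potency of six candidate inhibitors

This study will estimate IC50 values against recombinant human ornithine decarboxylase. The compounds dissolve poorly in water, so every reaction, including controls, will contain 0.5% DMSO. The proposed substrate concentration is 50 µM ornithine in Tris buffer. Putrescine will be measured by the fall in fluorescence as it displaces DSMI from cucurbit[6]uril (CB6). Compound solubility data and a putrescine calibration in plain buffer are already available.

Reaction and detection will take place in separate wells. DMSO competes with DSMI for CB6, leaving a signal fraction of roughly 1/(1 + DMSO%/0.056). Direct reading at 0.5% would lose about nine tenths of the signal, making active and inhibited reactions look alike. Normalising to vehicle cannot recover that range.

1. We will establish the solvent limit by titrating DMSO from zero to 0.5% against CB6/DSMI and dye alone. The window is fluorescence without putrescine minus fluorescence with saturating putrescine. Our provisional limit is 0.005%, which has limited support and depends on reporter and buffer concentrations.

2. Detection will use 10 mM Tris if the pH holds. Dilute buffer widens the window, although DMSO still interferes.

3. Reactions will run without reporter. Timed aliquots will be diluted into CB6/DSMI and read promptly. The minimum dilution is the reaction's DMSO percentage divided by the limit, provisionally 0.5/0.005, or 100-fold. All later analysis depends on this step.

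4. Sensitivity will be checked with putrescine standards containing matched ornithine and solvent. Even complete conversion would give only 0.5 µM product after dilution, and initial rates require measuring less. Enzyme amount, incubation time and substrate concentration will be chosen accordingly, recognising that extra ornithine makes competitive inhibitors look weaker.

5. A plate will be accepted only if enzyme-free vehicle wells are nearly as bright as solvent-free wells and drop similarly after a putrescine spike. Each compound will also be tested without enzyme. Readings that are low and flat from the outset will be flagged as possible interference.

6. Readings will be converted to putrescine, and initial rates relative to vehicle will be fitted against inhibitor concentration. Each IC50 will be reported with its ornithine concentration.

If diluted product is too scarce to quantify, we will validate derivatisation with the fluorogenic reagent DAB instead. The enzyme's own solvent tolerance will be assessed separately.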